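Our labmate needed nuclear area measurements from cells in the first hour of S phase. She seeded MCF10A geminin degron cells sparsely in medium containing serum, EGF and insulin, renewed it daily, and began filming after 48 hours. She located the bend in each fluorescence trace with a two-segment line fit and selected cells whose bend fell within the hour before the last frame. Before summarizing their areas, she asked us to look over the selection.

Her selection is appropriate. A window this narrow would be a problem in cells making their first cycle after mitogen starvation. In that setting, MCF10A cells turn on the reporter about an hour before EdU incorporation becomes detectable, so much of the selected group would not yet be measurably replicating.

Her cultures, however, spent those 48 hours at low density with serum and growth factors. The daily medium changes were ordinary feeds of a proliferating population. In such cells, APC/C-Cdh1 inactivation, which lets the reporter accumulate, occurs at roughly the time replication starts. The bend is therefore a reasonable marker of entry, and moving her window an hour later would discard the very cells she wants.

She should apply the same fit to every trace, keep cells between zero and 60 minutes past onset, and summarize their nuclear areas as planned. Her methods should give the culture conditions and say that early S phase was defined by reporter onset.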